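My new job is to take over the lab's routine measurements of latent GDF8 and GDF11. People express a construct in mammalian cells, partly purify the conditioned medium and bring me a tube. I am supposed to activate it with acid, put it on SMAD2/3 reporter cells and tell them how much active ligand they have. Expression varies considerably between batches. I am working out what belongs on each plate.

The customary layout has untreated sample, an activated dilution series and a standard curve, yet none of these tells me which protein is signaling. A latent contaminant from the cells, perhaps TGFβ, could pass every one of those checks. Support for this is still slim, so I will measure the background in each batch, watching poor expressers most closely.

Above all, every non-saturating dilution needs a partner well containing 100 nM GASP1, which selectively blocks these two ligands. So does the matching mature standard, to show that blockade is complete. Because the curve bends, I convert to concentrations first. The value I hand back is (equivalents in the plain well − equivalents in its partner) × dilution factor.

I also need empty-vector medium, purified and concentrated just like the sample. It gets the same hour at pH 2.5 and neutralization, as does buffer. This mock should account for whatever GASP1 leaves behind. Agreement across dilutions and recovery of standard from activated mock will test additivity.

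For confirmation, I will let TLL2-transfected reporter cells activate the complex by proteolysis. Tubes that are mostly background go back for purification.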